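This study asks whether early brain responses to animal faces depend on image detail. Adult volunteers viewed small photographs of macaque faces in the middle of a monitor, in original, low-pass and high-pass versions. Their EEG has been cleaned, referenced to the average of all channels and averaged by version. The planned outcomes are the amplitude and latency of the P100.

The voltage recorded about 100 ms after a picture appears combines the P100 with other visual activity, including an occipital negativity evoked by fine detail. Probably for this reason, small, central high-pass faces can yield a negative deflection at O1, O2 and Oz. A conventional occipital cluster could therefore understate the P100 for one version only, even with Oz omitted. Evidence across laboratories is mixed, and it may not transfer to macaque photographs, so we will verify the pattern before scoring.

**Electrodes.** PO7 and PO8 will be the intended sites for all versions. We will draw a separate grand average for each version at those sites and at O1, O2 and Oz, alongside topographies near 100 ms. A site will qualify only if every version shows a positive-going peak there. The size of the difference between versions will play no part. We will not rely on a collapsed waveform, in which original and low-pass responses could mask a high-pass reversal.

**Time window.** A single interval, initially 60 to 140 ms, will serve all versions. We will lengthen it beyond 140 ms if any peak lacks room on its later side. We predict no ordering, since laboratories disagree about the direction of both latency and amplitude differences.

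**Scoring.** For each volunteer and version, we will locate the highest local maximum separately at each electrode and save its voltage and time.

**Review.** Every pick must come before the N170, identified as the negative peak at P7 and P8 between 130 and 200 ms. Clear positive peaks meeting that rule will be accepted whether early or late. Missing peaks will be flagged and examined for reversal. An accumulation of picks at a boundary will trigger rescoring of all versions with a wider interval.

**Statistics.** Amplitude and latency will each enter a repeated-measures ANOVA with spatial frequency and hemisphere as factors. Since lateral sites may retain overlap, we will not equate shorter latency with quicker processing.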